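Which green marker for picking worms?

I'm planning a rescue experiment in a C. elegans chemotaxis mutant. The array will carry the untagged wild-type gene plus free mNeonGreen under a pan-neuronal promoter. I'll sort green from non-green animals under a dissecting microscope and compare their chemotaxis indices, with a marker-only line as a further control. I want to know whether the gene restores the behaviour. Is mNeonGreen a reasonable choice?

Yes, it is fine for this.

The time to avoid mNeonGreen in worm neurons is when you want to know where a protein lies within the cell. Even unfused, it collects into small foci in some cell bodies, most strongly from multicopy arrays and more weakly from one copy. An evenly spread protein could then appear to sit in organelles or condensates. For those experiments you would pick monomeric EYFP, and confirm any mNeonGreen puncta with that tag or by staining the untagged protein.

In your design, though, the fluorescence only tells you which animals inherited the array. Your rescuing protein has no tag, and your measurement is behaviour. A worm with foci in a few neurons is still a green worm and goes into the same group. You have no subcellular pattern to validate, so a second fluorophore or an antibody would add nothing to the sorting.

Inject the mix as designed, pick the green animals, and compare them with their non-green siblings and your marker-only line.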